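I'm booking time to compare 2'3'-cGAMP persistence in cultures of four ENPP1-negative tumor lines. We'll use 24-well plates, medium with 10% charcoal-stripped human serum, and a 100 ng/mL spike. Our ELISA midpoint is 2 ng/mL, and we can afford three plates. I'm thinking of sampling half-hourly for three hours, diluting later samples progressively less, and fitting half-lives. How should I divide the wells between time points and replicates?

Before dividing anything, look at where that timetable comes from. It borrows the behavior of a raw material for a treated version of it. A process designed to extract one class of substance may also cost the material an unrelated activity, and the survival of bulk protein is no assurance about a given enzyme.

Your lines lack ENPP1, so you are relying mainly on the serum for rapid decay. If that activity is gone, you'll spend three plates on flat lines, with the later samples perhaps too concentrated to read. No number of replicates would get a half-life from those.

Charcoal-stripped fetal bovine serum can lack the cGAMP-hydrolyzing activity of ordinary FBS, and most of a spike then survives overnight unless cells contribute active ENPP1. That rests on one commercial product and has no established cause, so your human serum may or may not match it.

Book an overnight pilot first. Spike triplicate cell-free wells of your medium, include ENPP1-expressing cells as a positive control, and sample at zero, three and 20 hours. Read everything at 1:50, adding 1:5 for later samples. If cell-free recovery is nearly complete, drop the half-hourly series and spend the wells on independent repeats at zero and 20 hours, at 1:50. If it falls, space your time points around the observed decline.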